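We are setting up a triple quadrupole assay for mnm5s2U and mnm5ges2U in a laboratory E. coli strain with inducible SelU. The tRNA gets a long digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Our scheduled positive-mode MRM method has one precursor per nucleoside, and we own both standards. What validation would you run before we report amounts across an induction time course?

Most people would begin with spike recovery and a check for leftover dinucleotide. Both can pass while this assay reads low. Dinucleotide cleavage apparently also yields an unidentified product 154 Da heavier than each nucleoside. Your transitions exclude it, and spiked nucleoside never undergoes that cleavage.

Run a pilot digest in scan mode, searching the full gradient at m/z 458.1 and 594.2, initially within about ±0.2. Include the dinucleotides at 610.1 and 746.2. Check isotope patterns, obtain product-ion spectra showing the modified base, and exclude peaks present in an enzyme-only blank. Add transitions for confirmed forms before running the series, because unmonitored ions cannot be recovered afterward.

Total each modification by summing area divided by response factor over its three forms. Borrowing the nucleoside's factor makes this semiquantitative. See whether totals hold across enzyme doses and times, ideally including a known amount of modified oligonucleotide.

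Support comes from one laboratory's qualitative negative-mode data, so no standard correction exists. If substantial forms cannot be calibrated, report lower bounds or validate another digestion.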